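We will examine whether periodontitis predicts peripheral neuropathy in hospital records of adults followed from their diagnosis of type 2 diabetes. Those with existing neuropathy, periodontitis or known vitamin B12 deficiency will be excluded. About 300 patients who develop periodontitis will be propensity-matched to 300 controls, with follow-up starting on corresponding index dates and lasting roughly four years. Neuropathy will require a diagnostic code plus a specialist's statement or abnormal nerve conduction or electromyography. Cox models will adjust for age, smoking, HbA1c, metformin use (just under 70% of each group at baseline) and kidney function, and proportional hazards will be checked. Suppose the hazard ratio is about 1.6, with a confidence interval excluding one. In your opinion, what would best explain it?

The best explanation is that patients who develop periodontitis really are at higher risk of neuropathy, with a roughly 60% greater hazard. Periodontal inflammation could contribute to nerve injury or mark more damaging diabetes, and an observational design cannot separate these.

Metformin can cause B12 deficiency that mimics diabetic neuropathy, but to create this association, such cases would have to be concentrated in the periodontitis group. Here, use is nearly identical between groups and is adjusted for, and known deficiency is excluded. Any remaining cases should arise similarly in both groups, tending to pull the ratio towards one. With matched index dates and confirmed outcomes, the association is credible.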